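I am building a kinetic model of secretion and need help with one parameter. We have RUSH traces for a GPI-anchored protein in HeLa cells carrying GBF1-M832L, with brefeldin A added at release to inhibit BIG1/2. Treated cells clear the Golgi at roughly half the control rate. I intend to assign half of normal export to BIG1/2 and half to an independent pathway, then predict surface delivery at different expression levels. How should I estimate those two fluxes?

Do not enter that split into the model yet. When BIG1/2 are inhibited, cargo can leave through microtubule-dependent, apparently unsorted tubules. The remaining flux may therefore arise because sorting has failed, and need not represent a pathway that carries half the cargo in healthy cells.

First establish what that remaining export depends on.

1. Image inhibited and control cells both with and without nocodazole. Use 10 µM from four hours before release onward, and verify that stacks scatter and controls continue exporting.
2. Keep the GBF1-M832L background, which prevents Golgi collapse. Give 10 µM brefeldin A at release or five minutes later, with cycloheximide in all groups.
3. Add a group in which brefeldin A is washed out at 60 minutes while nocodazole stays. Renewed export shows that any block is reversible.
4. Record for two hours, include every stack in the marker mask, and quantify arrival separately.
5. Fit F(t) = A·exp(−t/τ) + C from the peak, using the post-washout peak where appropriate. For traces that never fall, report the fraction retained.
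6. Compare τ(inhibited)/τ(control) between microtubule conditions over independent experiments. If your modest delay becomes a near-complete block in nocodazole, the residual export was microtubule-dependent.
7. With microtubules intact, look for extra tubules and test whether they also carry co-released VSVG. Evidence for such mixing is limited, so examine many cells.
8. Use Rab11 and high-resolution imaging to distinguish retention in the trans-Golgi network from retention in attached endosomes. Corroborate by BIG1/2 knockdown, expecting a delay rather than a block.

If the bypass appears, model it as a separate route whose rate may change when sorting fails. Do not replace your one-half with 100 percent, because nocodazole is nonphysiological and cannot measure the normal share either. Leave that share undetermined, and show how your delivery predictions vary with it.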